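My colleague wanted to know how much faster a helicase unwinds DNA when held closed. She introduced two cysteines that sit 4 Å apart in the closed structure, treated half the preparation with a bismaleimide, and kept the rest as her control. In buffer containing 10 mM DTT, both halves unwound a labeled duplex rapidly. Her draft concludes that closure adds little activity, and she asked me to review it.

Her control is probably locked too. Cysteines that close can spontaneously form a disulfide that may survive 10 mM DTT, hiding the benefit of closure. She should titrate fresh DTT from 0 to 150 mM against untreated mutant, crosslinked mutant and wild type. The bismaleimide link resists reduction, so a decline confined to the untreated mutant implicates a disulfide. She should then compare activities at the lowest concentration where the untreated-to-crosslinked ratio bottoms out, maintaining it throughout. Opening may take over 50 mM, but that figure rests on thin evidence, so her titration must decide.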